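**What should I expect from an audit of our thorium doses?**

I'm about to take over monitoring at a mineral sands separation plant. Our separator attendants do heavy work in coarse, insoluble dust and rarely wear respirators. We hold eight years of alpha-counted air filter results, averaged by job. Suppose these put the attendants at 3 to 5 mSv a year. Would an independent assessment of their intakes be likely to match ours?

Most people would first recheck the air calculations. Do that, using arithmetic means, correcting filter self-absorption and sampling the most exposed attendants repeatedly. But don't count on a match. In heavily exposed mineral sands workers, bioassay can imply roughly three to four times the air-based intake, assuming nose breathing of 10 µm dust. That comes from historical operations, so don't use it as a multiplier.

Samplers may miss coarse dust, or the model may underestimate deep-lung deposition. Which intake is right is unsettled. Assuming finer dust or mouth breathing narrows the gap but raises dose per becquerel, so bioassay doses stay above those recorded.

Predict urinary thorium from your corrected records. If it should be detectable, get ICP-MS on two or three 24-hour urines from about five highly exposed attendants and unexposed controls. Divide background-corrected daily activity by the ICRP Type S prediction for 1 Bq/day over each person's exposure period to get Bq/day, varying particle size and breathing mode.

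If the estimates roughly agree, recheck occasionally. If bioassay is lower, examine respirator use and solubility before reducing doses. If it is consistently higher, tighten dust controls and investigate samplers and particle size.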